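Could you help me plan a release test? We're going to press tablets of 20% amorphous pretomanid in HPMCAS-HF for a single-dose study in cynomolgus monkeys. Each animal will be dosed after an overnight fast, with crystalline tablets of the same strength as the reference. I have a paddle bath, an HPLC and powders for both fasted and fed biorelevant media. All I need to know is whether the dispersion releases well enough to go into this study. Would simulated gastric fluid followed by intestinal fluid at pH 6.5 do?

Yes, that test suits your study. These tablets need more scrutiny when they are given with food. In fed medium at pH 5.0–5.5 they reach only about crystalline solubility, and in monkeys a meal delays their absorption and tends to reduce it. Your animals will all be fasted, and under that condition the dispersion outperforms crystalline drug.

Begin by measuring crystalline solubility, Cs, in the fasted intestinal medium. Stir excess crystals for 48 hours at 37 °C, ultracentrifuge and assay the supernatant. Load enough drug to give about twice Cs, so that supersaturation has room to appear.

Run both kinds of tablet with paddles at 75 rpm and 37 °C. Give them one hour in FaSSGF at pH 1.6, then move to the intestinal medium at pH 6.5. Divide each dissolved concentration in the intestinal stage by Cs, and plot the ratio against time.

If the dispersion rises above 1 and stays ahead of the crystalline reference, take it into the study as planned.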